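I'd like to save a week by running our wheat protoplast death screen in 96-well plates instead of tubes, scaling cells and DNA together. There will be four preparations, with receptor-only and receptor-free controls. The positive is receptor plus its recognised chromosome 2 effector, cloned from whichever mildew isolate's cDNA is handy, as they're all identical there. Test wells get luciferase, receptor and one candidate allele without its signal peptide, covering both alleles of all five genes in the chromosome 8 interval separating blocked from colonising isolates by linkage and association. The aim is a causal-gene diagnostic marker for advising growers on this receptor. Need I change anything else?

Scaling cells and DNA together should preserve the transfection conditions reasonably well, and the positive will reveal whether plates weaken the death response. Four preparations cover batch variation, the receptor-only wells cover autoactivity, and the receptor-free wells cover toxicity. Removing signal peptides is appropriate for effectors acting inside the cell. The format doesn't worry me.

Still, all of that could behave perfectly while all ten candidate constructs give nothing, and the positive control suggests why. The chromosome 2 effector is recognised by this receptor, is identical in every isolate, and can apparently be cloned from any isolate's cDNA. The colonising isolates therefore carry and transcribe an effector that ought to get them blocked. Something lets them escape, and that difference maps to chromosome 8.

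My test wells ask only whether a chromosome 8 product triggers the receptor. But losing a second recognised effector would not readily explain colonisation while the first remains. A simpler explanation is that colonising isolates carry a suppressor of recognition or of the ensuing response. Paired with the receptor alone, a suppressor would leave luciferase high, exactly like an irrelevant gene, because there is no death to prevent.

A second trigger remains possible if native levels of the chromosome 2 effector are too low to stop infection, so the existing wells are worth keeping. On their own, though, they risk discarding the causal gene and leaving me without a sound marker for growers.

I'll move to plates and add one arm in which each candidate allele is co-expressed with both the receptor and the chromosome 2 effector, compared against that pair plus empty vector at equal total DNA. If a colonising allele restores luciferase across preparations and its counterpart from blocked isolates does not, that gene becomes my marker candidate as a suppressor. If a blocked isolate's allele instead causes receptor-dependent death in the original wells, I'll pursue it as a trigger. If neither happens, I'll treat markers in the interval as linked only.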